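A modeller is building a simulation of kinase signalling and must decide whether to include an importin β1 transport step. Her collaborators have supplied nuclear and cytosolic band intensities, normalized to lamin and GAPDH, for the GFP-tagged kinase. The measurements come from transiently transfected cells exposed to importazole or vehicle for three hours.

Each band reflects total protein multiplied by that compartment's share. Importazole can scale the total by a factor g, weakening both bands. Thus N_drug/N_vehicle = g × n and C_drug/C_vehicle = g × c, where n and c are the fold changes in share. Dividing gives R = n/c, eliminating g.

Include the step if R is reproducibly below one, nuclear signal clears background, and a non-nuclear control with matching tag and promoter shows no similar nuclear loss. Since g differs among laboratories and proteins, request whole-lysate blots of both constructs.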